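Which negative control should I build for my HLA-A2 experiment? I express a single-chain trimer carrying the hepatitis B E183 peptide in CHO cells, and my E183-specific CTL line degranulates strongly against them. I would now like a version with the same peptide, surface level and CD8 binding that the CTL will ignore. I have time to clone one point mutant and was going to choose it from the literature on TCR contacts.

Having only one mutant means it must silence the CTL completely, since even weakened ligands trigger them. Make V152E, counting from the mature heavy chain's start. It can abolish E183 recognition where other helix substitutions fail, and can silence an unrelated TCR too. The published hotspot mutation K66A can leave residual recognition and, with some peptides, lower surface expression despite the tether. Evidence covers only two specificities, so check that high-expressing clones matched to wild type induce no more CD107a, IFN-γ or TNF than untransfected cells after three hours.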